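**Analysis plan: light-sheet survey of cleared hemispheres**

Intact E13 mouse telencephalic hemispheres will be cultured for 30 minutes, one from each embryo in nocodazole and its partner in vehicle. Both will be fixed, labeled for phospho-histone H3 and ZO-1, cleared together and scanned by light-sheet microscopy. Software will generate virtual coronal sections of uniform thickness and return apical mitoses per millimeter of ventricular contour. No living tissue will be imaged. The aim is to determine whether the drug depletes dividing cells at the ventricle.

The software's output comes from whatever contour the tissue had at fixation. Short nocodazole exposures can leave a thinner wall with a contour about 1.2–1.3 times longer, so an automated readout may fall by a fifth with no mitoses missing.

We will therefore measure ventricular arc length between matched anatomical landmarks in both hemispheres and define s as treated length divided by partner length. **Each treated density will be multiplied by s before the paired comparison.** Total counts between those landmarks will serve as a cross-check.

Expansion has not been seen consistently elsewhere, so the operator must inspect wall thickness and endfoot area in these specimens, using confocal imaging if necessary. Should area rise by about s², indicating equal spreading in both directions, we will use that multiplier, even if the effect changes sign.

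Results will list uncorrected density, s and corrected density, bootstrapped together by embryo. Depletion will be claimed only from corrected values. Fixed volumes cannot separate reduced nuclear arrival from delayed mitotic exit, which would need time-lapse data.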